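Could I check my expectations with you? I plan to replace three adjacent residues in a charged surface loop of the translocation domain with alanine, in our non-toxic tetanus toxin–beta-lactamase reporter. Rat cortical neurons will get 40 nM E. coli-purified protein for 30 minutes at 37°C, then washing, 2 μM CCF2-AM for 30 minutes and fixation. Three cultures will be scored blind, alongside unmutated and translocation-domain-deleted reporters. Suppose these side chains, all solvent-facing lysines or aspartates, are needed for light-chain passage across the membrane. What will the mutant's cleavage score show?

CCF2 is trapped in the cytosol, so it only turns from green to blue if the beta-lactamase gets out of the endosome. Could three alanines instead misfold the protein and lower the score for the wrong reason? That seems unlikely, since solvent-facing lysines and aspartates in a loop contribute little to packing, and the receptor-binding domain and enzyme are untouched. The mutant should therefore bind and enter neurons normally, then stall with its reporter inside vesicles. If those side chains are needed for passage, I'd expect mostly green cells and a cleavage score well below the unmutated reporter's, at or near the background of the translocation-domain deletion.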